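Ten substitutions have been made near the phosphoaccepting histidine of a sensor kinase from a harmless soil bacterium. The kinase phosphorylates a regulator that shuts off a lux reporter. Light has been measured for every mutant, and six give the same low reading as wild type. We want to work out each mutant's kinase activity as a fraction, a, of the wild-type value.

Suppose wild type has activity K, and repression is essentially complete above activity T. A mutant is then dark whenever aK ≥ T. Darkness therefore establishes only that a ≥ T/K, an unknown and possibly small fraction. Replicates and Western blots cannot tighten this bound.

For purified protein incubated with [γ-32P]ATP, however, background-subtracted label per protein initially follows L = vt, where v is the autophosphorylation rate and t is time. Hence a = v(mutant) / v(wild type). Measure these early slopes before calling any of the six residues unimportant.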